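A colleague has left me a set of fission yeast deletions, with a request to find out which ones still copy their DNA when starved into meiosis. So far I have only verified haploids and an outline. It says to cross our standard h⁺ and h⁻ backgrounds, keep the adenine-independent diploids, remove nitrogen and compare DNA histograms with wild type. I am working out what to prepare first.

The parents need changing first. Complementing ade6 alleles would give me diploids, but some would express only P or only M, and some would mate. I could mistake the first group for a replication block and the second for successful replication, with no help from colony color.

I will instead use prototrophic mat1-P H1Δ17 and mat1-M H1Δ17 strains, which cannot switch, with natMX beside one allele and hphMX beside the other. Both get the deletion under a third marker. I will cross them on malt extract, move them next day to yeast extract with both antibiotics, and pick young colonies. Overnight growth will run from OD600 0.025 to 0.3–0.5 in minimal sporulation medium containing nitrogen and no amino acids. Then I will wash three times without nitrogen and starve at 0.5.

Blaming switching is an inference, so I will check uniformity myself with map3 and mam1 reporters, which should come on together. I will also gate away clumps, include mei3Δ and mei4Δ as nonreplicating and replicating controls, and confirm meiosis by microscopy.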